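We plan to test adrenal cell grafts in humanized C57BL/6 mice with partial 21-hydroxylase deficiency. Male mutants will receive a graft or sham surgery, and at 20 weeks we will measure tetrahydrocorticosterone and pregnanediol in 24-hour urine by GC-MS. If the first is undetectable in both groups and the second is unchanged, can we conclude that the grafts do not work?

You would be judging a repair by the excretion pattern expected in a recovering patient. Another species may clear both precursor and product by other routes, so even full recovery need not produce that pattern.

In this line, tetrahydrocorticosterone distinguishes genotypes only in females. Wildtype males have none detectable, so a cured male would presumably have none either. Pregnanediol is an uncertain guide, given how extensively mice hydroxylate steroids. You could abandon a graft that works.

Follow the compound known to be elevated in mutants of both sexes, which is tetrahydroprogesterone with three additional hydroxyls, thought to lie at 6, 11 and 16. Find it first in full scans of untreated mutant and wildtype males. Its methyloxime-trimethylsilyl derivative should give m/z 683, 652 and 562, but so can tetrahydrocortisol, so check the retention index and remaining spectrum. Without an authentic standard, treat amounts as semiquantitative. A working graft should lower it, but its response to treatment is unestablished, so measure plasma progesterone and corticosterone in grafted, sham and wildtype males before deciding.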